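A bulk RhoA assay is supposed to tell you how active this regulator of contraction is in your cells. Kidney cells lacking the protein Rac1 have too much activity just before division. Grind up an unsynchronised culture, though, and cells at other stages swamp the excess. You have to examine the relevant stage separately.

The general point is that a reading from a mixture depends both on how strongly the responsive part acts and on how large that part is.

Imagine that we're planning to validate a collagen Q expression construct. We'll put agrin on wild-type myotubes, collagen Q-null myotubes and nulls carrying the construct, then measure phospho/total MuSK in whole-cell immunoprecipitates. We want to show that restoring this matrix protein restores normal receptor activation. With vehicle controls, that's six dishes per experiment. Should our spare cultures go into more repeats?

Ask first what you'd be repeating. Only part of the sampled material can respond, and replication won't undo dilution by the rest. Surface MuSK corresponds to the cells about to divide, and internal MuSK, beyond agrin's reach, to all the others. There's an added twist, resting on modest evidence: the null has only about three-fifths of the normal surface pool, but activates it more strongly. Null and wild type could therefore look alike, so even a dud construct could seem to give normal activation.

Because matrix loss can shift surface receptor with no change in total, spend those cultures on a parallel, unstimulated dish per line in every experiment. Keep agrin off them, since activation can drive internalisation. Measure surface MuSK by biotinylating the intact cells, and total MuSK in the input. Scale everything to wild type, then multiply phospho/total by total over surface for each replicate. Report both overall and per-surface phosphorylation. A working construct should bring surface abundance up and per-surface activation down.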